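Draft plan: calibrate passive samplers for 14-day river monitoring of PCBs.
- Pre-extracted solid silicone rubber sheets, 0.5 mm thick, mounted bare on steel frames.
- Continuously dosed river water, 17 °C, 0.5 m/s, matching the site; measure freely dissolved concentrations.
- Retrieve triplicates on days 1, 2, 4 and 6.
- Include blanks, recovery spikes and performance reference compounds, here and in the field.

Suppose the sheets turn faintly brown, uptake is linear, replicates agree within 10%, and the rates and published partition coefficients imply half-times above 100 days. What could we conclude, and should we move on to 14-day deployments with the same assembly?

Calibration and deployment share the same water, temperature, flow and assembly, so the main difference is six days of exposure against fourteen. Approach to equilibrium could bend the uptake curve in that interval, but a half-time above 100 days puts the sheets at less than about 9% of equilibrium on day 14. Treating uptake as linear then introduces an error below about 5%, within the replicate spread. Even a twofold error in the partition coefficients would leave that bias modest.

An early slope could also mislead if a membrane or housing first had to fill with PCBs before passing them on. These sheets are bare, solid silicone, so there is no such compartment. PCBs diffuse readily through this thickness, leaving the water boundary layer as the likely main resistance, and the matched flow and frames reproduce it. Losses to tank walls and binding to organic matter do not distort the rates, because dosing is continuous and the freely dissolved concentration is measured.

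The faint brown colour could be organic staining or an early biofilm. Linear uptake while it developed suggests that it added little resistance over six days. Heavier fouling in the second week remains a risk, but a longer tank run would not necessarily reproduce the river's growth, and the field performance reference compounds are there to register changes in exchange. Any with half-times as long as the targets will lose too little to measure well, so that correction has to rest on the lighter ones. Contamination and extraction losses are already covered by the blanks and spikes.

You could conclude that the sheets give reproducible sampling rates under site conditions and should remain integrative for fourteen days, yielding time-weighted average freely dissolved concentrations. The 10% agreement describes precision, while accuracy also depends on the water measurements and the field correction. Move on to the 14-day deployments with the same assembly, making sure the reference mixture includes compounds light enough to be measurably depleted in that time.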